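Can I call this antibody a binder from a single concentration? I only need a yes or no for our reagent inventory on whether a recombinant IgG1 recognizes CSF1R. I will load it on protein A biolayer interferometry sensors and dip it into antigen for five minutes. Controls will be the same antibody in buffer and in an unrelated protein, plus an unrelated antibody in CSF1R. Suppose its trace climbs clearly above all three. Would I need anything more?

No, that would be enough to call it a binder.

This format does need more care when you want rate constants or an affinity. Certain antibodies are shed from protein A more quickly with antigen bound, and a reference sitting in buffer cannot account for the additional shedding. The curve can then level out without being at equilibrium. Anyone fitting kinetics for a new pair should first follow it for two hours at high antigen concentration, with controls like yours.

You, however, are asking only whether it binds, and you are supposing a clear rise over the controls. Shedding takes material off the sensor, so it can only lower the signal. It might conceal a binder, but it cannot create the rise you describe. Your controls already address drift, general stickiness of the antibody, and CSF1R sticking to the sensor or to any IgG.

Load the sensors equally, align their baselines and subtract the buffer trace as usual. With that clear separation, enter the antibody in your inventory as positive for CSF1R.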